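One sharp corner can spoil a piece of chick retina. Probably through minor injury, it can start a wave of electrical discharge that travels across the tissue and dampens its responses to light. Good retina then appears unresponsive.

Cells cultured from blood vessels can mislead too. Given extra genes, they often make little of the encoded protein, probably because incoming DNA sets off their immune defences. Both preparations react to being readied for study.

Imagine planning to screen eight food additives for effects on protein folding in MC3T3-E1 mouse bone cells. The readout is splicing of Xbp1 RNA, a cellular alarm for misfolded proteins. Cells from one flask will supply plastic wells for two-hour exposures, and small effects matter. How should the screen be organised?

Here too, living material is manipulated before testing, and an alarm may sound regardless of who trips it. Moving the cells is the counterpart of cutting or adding DNA. This time the reading errs upward, so a mildly active additive could disappear against noisy controls.

Passaging alone triggers substantial Xbp1 splicing in these cells. It crests around 6 hours after plating and returns to baseline by 24. Whereas retina can be cut differently, skipping the detaching enzyme trypsin achieves nothing, since the response follows the cells' flattening onto plastic. Fill the wells at least a day before exposure, leave room for growth, and collect solvent controls alongside the treated cells.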